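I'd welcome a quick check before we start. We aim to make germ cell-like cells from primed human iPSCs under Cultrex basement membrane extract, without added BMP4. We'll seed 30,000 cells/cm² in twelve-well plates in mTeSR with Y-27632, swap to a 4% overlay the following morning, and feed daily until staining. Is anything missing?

I paused at "the following morning", because it lets the working day decide when differentiation is triggered. Stem cells may respond quite differently to one trigger as the hours pass.

With Geltrex, a closely related extract, overlaying at about 2 hours gives germ cell-like cells beside amnion-like cells, but waiting 24 hours gives epiblast-like or amniotic cysts without them. Since we don't know why, carrying this over to Cultrex is only a suspicion. Still, you risk rejecting a usable matrix over a scheduling choice.

Set up matched wells overlaid at 2, 12 and 24 hours, and choose by the day 3 fraction of cells positive for TFAP2C, SOX17 and NANOG. If Cultrex behaves like Geltrex, the earliest should do best. Mix the overlay cold, add 10 µM Y-27632 for the two early starts, and withdraw it from every well 24 hours after seeding.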